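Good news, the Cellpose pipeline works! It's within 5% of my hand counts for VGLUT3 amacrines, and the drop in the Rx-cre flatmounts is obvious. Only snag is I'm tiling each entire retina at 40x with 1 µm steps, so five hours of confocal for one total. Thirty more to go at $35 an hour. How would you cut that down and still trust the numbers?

I'd sample each retina instead of imaging all of it. Thirty full scans would cost $5,250, whereas sampling should take 30 to 45 minutes each, or about $525 to $790 in total. Your existing scans let you test this for free.

1. Draw subsets of tiles from your finished control and mutant retinas, and find how many reliably land within 5 to 10% of the full count. I'd start with 12 to 16 fields, each about 300 µm across.

2. Place fields on an evenly spaced grid with a random start, so that center and periphery contribute in proportion to their area. Rx-cre recombination can be patchy, so mutants may need 20 or more. Cover all four quadrants and keep their counts separate, since deletion can be complete nasally and mosaic elsewhere, making the total understate the effect. That pattern may differ in your colony, so check with a target protein stain or Cre reporter. If it holds and you know the orientation, also report nasal density in both genotypes.

3. Limit the stack to the inner part of the inner nuclear layer, where the VGLUT3 somata sit, with a margin for unevenness. Try 2 µm steps, which still hit each soma several times, by dropping alternate slices from existing stacks.

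4. Try 20x at about 0.6 µm per pixel, which covers four times the area per field. Adjust Cellpose's diameter and its anisotropy or stitching settings, then recheck against hand counts in both genotypes, since dim mutant cells would be the first to go missing.

5. Take a quick 4x or 5x overview to measure retinal area, and multiply by mean density for the total. Count cells touching only two of each field's four edges to avoid inflating it. Report area and density too, in case mutant retinas are smaller.

Keep the analysis blind and treat each mouse as one n. If the loss proves too patchy to sample, tile the whole retina at 20x with 2 µm steps, which could itself get you under an hour.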